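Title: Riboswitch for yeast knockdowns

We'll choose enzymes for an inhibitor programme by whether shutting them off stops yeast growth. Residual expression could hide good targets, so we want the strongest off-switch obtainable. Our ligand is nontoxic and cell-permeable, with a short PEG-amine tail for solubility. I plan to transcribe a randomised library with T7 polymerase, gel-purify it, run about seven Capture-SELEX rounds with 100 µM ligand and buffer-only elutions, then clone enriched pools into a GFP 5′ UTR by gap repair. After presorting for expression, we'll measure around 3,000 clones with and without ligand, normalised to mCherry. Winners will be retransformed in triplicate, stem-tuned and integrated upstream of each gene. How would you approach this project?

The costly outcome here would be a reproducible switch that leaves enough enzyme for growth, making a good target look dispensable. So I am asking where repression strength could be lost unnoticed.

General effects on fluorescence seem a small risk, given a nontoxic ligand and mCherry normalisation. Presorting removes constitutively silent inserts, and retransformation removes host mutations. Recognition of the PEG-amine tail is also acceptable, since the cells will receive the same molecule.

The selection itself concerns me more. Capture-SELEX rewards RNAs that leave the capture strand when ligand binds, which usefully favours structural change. But what must an RNA do before it can leave? It has to hybridise to that strand in the first place. An aptamer that pairs its docking sequence within its own fold will load poorly and be washed away every round, however well it would repress. Nothing in yeast requires an exposed docking sequence, so this filter could discard your best switch while enrichment looks healthy. Screening and stem tuning cannot recover what has been lost, and any route that ends in capture imposes the same filter.

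I cannot tell whether the best switch for this ligand is of that kind, but you want the strongest obtainable, and the PEG-amine tail makes immobilisation practical. Column selection needs no hybridisation. It does not reward switching either, so its pools may look inactive overall and must be searched for rare outliers.

I would split the library and run about ten rounds on ligand-coupled resin, with blank-resin preclearing and free-ligand elution, separately from the capture arm. Screen a few hundred capture clones, then spend the rest of your 3,000 on late column pools, judging individual clones.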